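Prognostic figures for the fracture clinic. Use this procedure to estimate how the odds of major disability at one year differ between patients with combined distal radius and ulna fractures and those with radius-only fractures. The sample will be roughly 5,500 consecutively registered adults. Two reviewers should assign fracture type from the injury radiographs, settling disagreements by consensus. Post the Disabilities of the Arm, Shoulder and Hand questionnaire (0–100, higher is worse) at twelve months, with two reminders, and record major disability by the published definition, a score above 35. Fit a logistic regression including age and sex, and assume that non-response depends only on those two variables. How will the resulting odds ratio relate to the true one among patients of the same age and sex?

Logistic regression models the log odds of an outcome, so exponentiating the fracture-type coefficient compares the odds of scoring above 35 between patients of the same age and sex. Consecutive registration limits selection, and consensus reading of radiographs keeps misclassification low. Because non-response depends only on age and sex, both in the model, analysing responders costs precision without biasing that comparison.

Might the result depend on where the score is split? Another cut-off could give a different odds ratio, but it would describe a different outcome. Major disability is defined as a score above 35, and that line was fixed independently of these data and applies to both groups. Splitting there measures exactly what was asked.

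The resulting odds ratio should therefore approximate the true age- and sex-specific value, within sampling error, given a reasonable fit for age. Precision will depend mainly on how many combined-fracture patients respond and have major disability. Report it, with its 95% confidence interval, as the adjusted odds ratio for major disability at one year.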